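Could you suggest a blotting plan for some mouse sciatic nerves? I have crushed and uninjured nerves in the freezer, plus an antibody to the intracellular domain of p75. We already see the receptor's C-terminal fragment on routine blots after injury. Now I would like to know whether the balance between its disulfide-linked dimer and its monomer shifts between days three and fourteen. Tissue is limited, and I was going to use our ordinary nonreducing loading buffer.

Put 1% β-mercaptoethanol, about 140 mM, in the SDS sample buffer for all the nerves. With none, this fragment can streak up the lane and leave little monomer, probably because it aggregates, so you could overestimate dimerization. Its transmembrane disulfide tolerates 1%, whereas the usual 5% risks erasing the dimer. Do not swap in equimolar DTT, since even 20 mM can reduce purified dimers.

Homogenize cold with protease inhibitors and 10 mM iodoacetamide. This limits new disulfides, but you cannot count on it to stop the streaking.

The dose comes from a single laboratory, so spend a little pooled extract on lanes at 0%, 1% and 5%, separated by empty wells because reductant diffuses. You want a cleaner lane with monomer at 25–30 kDa and dimer near 50 kDa. Go lower if the dimer vanishes, or slightly higher if streaking remains. Confirm that full reduction collapses the upper band.

Then run the time course with matched heating and time in buffer. Interpret the ratios only relative to one another, and state the concentration you used.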